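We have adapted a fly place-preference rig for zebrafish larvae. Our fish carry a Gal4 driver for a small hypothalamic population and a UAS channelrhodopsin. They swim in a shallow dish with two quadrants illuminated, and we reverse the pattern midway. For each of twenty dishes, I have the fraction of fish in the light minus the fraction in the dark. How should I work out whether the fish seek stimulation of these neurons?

Most people would begin with a one-sample t-test against zero. That assumes fish would ignore the light if the neurons stayed unstimulated, yet zebrafish larvae have light preferences of their own. Neither reversing the pattern nor adding dishes removes them.

Your priority is a closely matched control. In flies, empty split-GAL4 animals carrying the effector can move toward red light while their empty conventional GAL4 counterparts do not. Evidence for this is thin and predicts no value for fish, but it is a reason to distrust a merely similar strain.

1. Raise siblings carrying the same channelrhodopsin insertion without the driver, or use a matching empty driver if one exists.
2. Alternate them with fresh experimental dishes at the same age, intensity and time of day.
3. Subtract the control mean from the experimental mean, and obtain a Welch confidence interval with dishes as replicates.
4. Call it relative approach if the interval lies above zero, and relative avoidance if it lies below.

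Should the controls gather in the light, experimental fish that spread evenly may be avoiding the stimulation.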